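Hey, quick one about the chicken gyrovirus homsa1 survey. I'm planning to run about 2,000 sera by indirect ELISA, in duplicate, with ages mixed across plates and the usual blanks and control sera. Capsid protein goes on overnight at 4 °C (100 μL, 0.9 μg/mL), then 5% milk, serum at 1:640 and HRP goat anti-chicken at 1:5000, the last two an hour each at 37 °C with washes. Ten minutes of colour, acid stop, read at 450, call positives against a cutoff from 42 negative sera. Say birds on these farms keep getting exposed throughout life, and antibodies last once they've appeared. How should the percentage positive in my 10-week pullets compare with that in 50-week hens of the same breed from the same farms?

With continuing exposure and lasting antibodies, seropositivity accumulates, and your hens have had 40 more weeks to seroconvert. Maternal antibody is gone within roughly the first month, so it won't inflate the pullet figure. The question is whether the assay treats both ages fairly.

An indirect ELISA cutoff assumes that uninfected test birds have the same background as the reference negatives, which often come from young or very clean birds. Laying hens differ in having serum rich in yolk lipoproteins and generally more IgY that can bind nonspecifically. However, a 1:640 dilution, milk blocking and washing leave little room for lipid interference. Extra IgY might push a few borderline hens over the cutoff, but that would slightly widen the expected gap. To erase it, hen serum would have to mask a substantial share of true positives, which is unlikely at this dilution.

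Differences in coating or colour development between plates could also move samples across a fixed cutoff. But you've mixed ages across plates, so a high or low plate affects both groups, and your control sera will reveal large shifts. Drift would have to track age to reverse the comparison, and your layout prevents that.

You should see a higher percentage positive in the 50-week hens than in the 10-week pullets. How much higher depends on the infection rate. As a rough illustration, a constant rate from hatch that made 5% of pullets positive would make about 23% of hens positive, while 20% of pullets would correspond to about 67% of hens. The groups would look similar only if nearly all birds had seroconverted by ten weeks, or if infection were so rare that you found hardly any positives. Your plan is suitable for this comparison as it stands.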